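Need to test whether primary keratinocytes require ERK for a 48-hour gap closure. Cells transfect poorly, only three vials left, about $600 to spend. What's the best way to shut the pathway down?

Use the MEK inhibitor trametinib. It needs no transfection, lasts well over 48 hours, and should leave money for a second inhibitor and a phospho-ERK antibody.

1. Thaw one vial, expand it and freeze early-passage stocks, keeping the other two in reserve.
2. Pilot 1, 10 and 100 nM in your assay medium. Choose the lowest dose that suppresses phospho-ERK at both 2 and 48 hours without killing cells.
3. Grow triplicate wells to confluence, pretreat for an hour, then make the gap. Match DMSO at 0.1% or less, hold calcium and EGF constant, and refresh the drug at 24 hours.
4. Image the same fields at 0, 12, 24 and 48 hours, then check viability and phospho-ERK. Repeat in three independent runs.
5. Confirm with the ERK inhibitor SCH772984, titrated from about 0.1 to 1 µM, since agreement makes an off-target effect unlikely.

ERK also drives proliferation, which contributes over 48 hours. To isolate migration, include vehicle and inhibitor arms pretreated with mitomycin C, starting at 10 µg/mL for two hours, then washed out. Check tolerance in the pilot.

If a neighbouring lab has PD0325901, it is a good substitute at 0.1 to 1 µM. Lentiviral shRNA is only worth the cells and money if you need to distinguish ERK1 from ERK2.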